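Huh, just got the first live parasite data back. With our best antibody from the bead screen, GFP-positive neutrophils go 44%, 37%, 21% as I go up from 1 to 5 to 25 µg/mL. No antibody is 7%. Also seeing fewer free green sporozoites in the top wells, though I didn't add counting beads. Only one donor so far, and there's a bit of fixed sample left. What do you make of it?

Your antibody looks active, and my best bet is that all three doses are too high. Potent CSP antibodies can drive uptake of live sporozoites at a few ng/mL, far below what beads need, while µg/mL doses can damage or clump the parasites. Either would also explain fewer free green events. That's provisional with one donor and no absolute counts.

These are the causes I'd consider, likeliest first:

1. The antibody is damaging the parasites. If it targets CSP, heavy crosslinking can cause coat shedding and death, with loss of GFP. Look for dim or misshapen sporozoites. Labelling them beforehand with a covalent far-red dye lets you follow uptake independently of GFP.
2. The parasites are clumping. Clumps deliver parasites to fewer neutrophils and can fall outside your gates. Put some fixed sample from the top dose and the no-antibody control under a fluorescence microscope, pipetting gently and without filtering. Look for green clusters, and whether parasites are inside neutrophils or stuck to them. Also reopen the files without the singlet and scatter gates to look for large, bright events. Lower antibody doses, more dilute parasites or a shorter preincubation should help.
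3. You have a conventional hook effect. Excess free antibody can compete for Fc receptors, although that should leave more free parasites rather than fewer. Washing after opsonisation would restore uptake, but spinning costs parasites, so try it only at the top dose.

Next time, assuming the target is CSP, run 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus 1 µg/mL as a link to this run. The midpoint is uncertain, so extend upward if uptake is still rising. Keep the volume and parasite count fixed, since antibody can be depleted at these doses. Use a second donor, add counting beads and include an isotype control at the top dose. Also add wells containing parasites and antibody without neutrophils at 0, 0.125, 1 and 25 µg/mL, and check viability. If single green parasites disappear there too, the antibody is acting on them directly, and microscopy will separate clumping from GFP loss.

Compare antibodies on the rising part of the curve. I wouldn't rank them at 1 to 25 µg/mL, because your best binders could look the worst.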